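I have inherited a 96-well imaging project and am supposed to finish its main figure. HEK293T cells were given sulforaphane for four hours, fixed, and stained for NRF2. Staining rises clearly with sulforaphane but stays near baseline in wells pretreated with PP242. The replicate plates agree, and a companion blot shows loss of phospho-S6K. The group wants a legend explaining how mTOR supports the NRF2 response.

What do these plates let me say? They show that PP242 prevents induction. The phospho-S6K blot confirms that mTORC1 was inhibited, but the compound could be suppressing NRF2 through something else, and that would replicate just as well. In HEK293T cells, PP242 can block induction while Torin1, rapamycin and starvation leave it intact. NRF2's rapid turnover therefore gives me no right to assume that it needs mTORC1.

I need another plate before I write anything.

1. I'll lay out vehicle, PP242, Torin1, rapamycin, and serum and amino acid withdrawal, each with and without four hours of sulforaphane, at the same oxygen level. Torin1 is the deciding arm, since it inhibits the same active site with different chemistry. Rapamycin spares too much 4E-BP1 phosphorylation to settle this.

2. I'll start Torin1 at 250 nM and rapamycin at 50 nM. Using sister wells, I'll blot NRF2, phospho-S6K and phospho-4E-BP1, adding phospho-AKT Ser473 if we discuss mTORC2. I'll adjust PP242 and Torin1 until they suppress the phosphorylation markers equally.

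3. For each treatment, I'll subtract mean NRF2 intensity per cell without sulforaphane from that with it. Then I'll test that difference directly against vehicle's across independent plates.

4. If only PP242 blocks the rise, my legend will say "probably off-target." If Torin1 does too, mTOR becomes plausible and I'll seek genetic confirmation.

5. Only then will I locate the step, giving 10 μM MG-132 for three to four hours with and without PP242. Normal buildup would argue against reduced synthesis. Weaker buildup would still leave the target unidentified.

The evidence for this discrepancy is a few blots in one line, and other labs' results are mixed, so my own plate has to decide. For now, the legend reads, "PP242 prevented NRF2 induction, possibly independently of mTOR."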